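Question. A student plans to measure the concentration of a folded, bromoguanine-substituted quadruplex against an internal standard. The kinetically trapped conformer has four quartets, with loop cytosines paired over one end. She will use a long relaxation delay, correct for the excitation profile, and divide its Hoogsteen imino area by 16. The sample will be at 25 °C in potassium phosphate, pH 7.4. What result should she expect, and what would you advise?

Model answer. The calculation assumes full intensity from every proton, including those adjoining a site of reversible protonation. Such a site moves nearby resonances back and forth, and when it does so neither very quickly nor very slowly, their area is dispersed into the baseline.

The paired cytosines are that site, and their protonation exchange probably explains why the adjoining quartet's iminos are absent at pH 7.4. Four quartets will supply the signal of three. Dividing 12 protons' worth of area by 16 gives about 75% of the true concentration, which she might misread as incomplete folding.

She should establish the visible proton count across a pH series, taking the same folded sample through 6.5, 5.8, 5.0 and 4.5. Cooling cannot be trusted to restore the signal, because the loops may remain mobile. She must avoid reannealing and verify unchanged conformer ratios in the aromatic region. She should divide by 16 only where the total equals 16 resolved one-proton areas, probably below pH 6, and correct for dilution by the acid.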